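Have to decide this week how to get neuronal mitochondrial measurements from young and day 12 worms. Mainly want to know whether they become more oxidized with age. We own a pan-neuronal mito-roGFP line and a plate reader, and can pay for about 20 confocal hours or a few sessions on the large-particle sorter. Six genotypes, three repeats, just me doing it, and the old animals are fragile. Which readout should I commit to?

Commit to ratiometric confocal imaging. In old worms, gut autofluorescence can swamp the small neuronal signal, particularly with 405 nm excitation, so a plate reader could report oxidation that isn't there. Check your promoter too: rab-3 transgenes can turn on in the intestine from about day 5 of adulthood, so a whole-worm ratio at day 12 could partly reflect gut mitochondria. The sorter has much the same problems, may lack the right lasers and needs many fragile animals.

You have 36 groups, so reserve three hours for a pilot, five per repeat and two spare. That gives 25 minutes per group, enough for about 10 to 12 worms if you prepare slides between scans or just before your booking.

1. Stagger cohorts so that day 1 and day 12 adults share each session. Start about 60 per old group, transfer them away from progeny and record losses, since you will be measuring survivors.
2. Mount on agarose pads in 5 mM levamisole, with coverslip spacers for old animals, and image within about 15 minutes. Avoid azide, which blocks respiration and can alter the ratio.
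3. Take a short stack of the same head region at 40x. Excite at 405 and 488 nm, switching by line, and collect about 500 to 550 nm for both. Keep power low and settings fixed.
4. In the pilot, image nontransgenic worms at both ages for background. Gut expression may vary by construct, so compare your line with them at day 12, especially in the posterior intestine. Check the sensor's range at each age with roughly 10 mM DTT and 10 to 50 mM diamide, confirming that the responses plateau.
5. Subtract background and mask only neuronal mitochondria, since subtraction won't remove any roGFP made in the gut. Calculate one 405/488 ratio per worm, with higher meaning more oxidized. Analyze blind, testing age, genotype and their interaction with repeat as a block.

Check whether the ratio rises in dimmer animals, because falling reporter expression plus leftover autofluorescence can mimic oxidation.

If time runs short, secure the wild-type age comparison first and drop genotypes before repeats. A widefield microscope with both excitation filters is a good fallback for head imaging. Start any outstanding reporter crosses now, as they will probably set your schedule.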